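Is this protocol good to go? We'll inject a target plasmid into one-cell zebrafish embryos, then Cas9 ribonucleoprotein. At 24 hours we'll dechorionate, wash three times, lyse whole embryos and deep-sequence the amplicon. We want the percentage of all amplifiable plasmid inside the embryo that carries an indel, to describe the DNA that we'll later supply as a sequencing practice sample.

**Best answer:** The usual objection would be plasmid stuck to the outside, but dechorionating and washing deal with that. More interesting is that you're merging compartments, since a total understates any change concentrated in one of its parts. Cytoplasmic plasmid probably stays unedited, so whole lysates can conceal nuclear editing. People ranking guides on plasmids therefore isolate nuclei through sucrose, and even then need about twice the genomic dose.

That dilution may well occur in your embryos, but it misleads only someone who wants the nuclear rate. You want the edited share of all the plasmid, and unedited cytoplasmic copies belong in that denominator. Even a very low percentage would describe your sample correctly.

Run it as written. Lyse the washed embryos whole, sequence the amplicon, and report indel reads as a percentage of all plasmid reads.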